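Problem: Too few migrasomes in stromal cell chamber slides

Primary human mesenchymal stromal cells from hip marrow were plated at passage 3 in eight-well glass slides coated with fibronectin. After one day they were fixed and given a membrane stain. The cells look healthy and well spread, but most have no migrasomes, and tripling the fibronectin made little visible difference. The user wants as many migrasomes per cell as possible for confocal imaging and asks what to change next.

Likely cause: The surface was chosen to encourage crawling, which is only one way these cells make migrasomes. A cell that stays put also draws out fibres when its margin retreats, and migrasomes grow on those too. The best migration substrate therefore need not be the most productive. Expect only around a third of cells to carry migrasomes on fibronectin, and do not expect a heavier coat to help.

Remedy: Change to poly-L-lysine. It tends to give more migrasomes per cell after one day than fibronectin, collagen IV or laminins, probably because fibres are held more firmly.

1. Apply poly-L-lysine at 5 µg/cm². The concentration in µg/mL is 5 × wetted area in cm² ÷ volume in mL, so a 1 cm² well receiving 0.2 mL needs 25 µg/mL. Give control wells fibronectin at 5 µg/cm².
2. Plate passage 3–5 cells in low-glucose DMEM with 10% fetal calf serum, thinly enough that neighbouring networks do not touch.
3. Fix in paraformaldehyde at roughly 24 hours. Waiting longer risks losing migrasomes through detachment.
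4. Label with fluorescent wheat germ agglutinin. It is a general membrane stain, so check some wells for TSPAN4.
5. Capture every side of each cell, since fibres may encircle it. Count small triangular and large round migrasomes on fibres, forks and tips, and tally detached ones apart.
6. In three independent experiments, score over 150 cells per replicate for the fractions with fibres and with migrasomes, and over 50 for migrasomes per cell. Adopt the coating whose median count is consistently higher.

Limits: The evidence is narrow and confined to marrow stromal cells, so use the control wells to learn your own gain. It is unsettled whether more migrasomes form or more are retained. For work requiring migration trails or a physiological matrix, use fibronectin or laminin-411.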